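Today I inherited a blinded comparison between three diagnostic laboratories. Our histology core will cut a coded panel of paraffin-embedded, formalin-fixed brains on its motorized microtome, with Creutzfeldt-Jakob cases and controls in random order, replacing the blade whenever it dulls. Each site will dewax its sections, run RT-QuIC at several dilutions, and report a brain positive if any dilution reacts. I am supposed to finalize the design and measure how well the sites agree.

One blade will pass from cases into controls. All three sites could then agree perfectly on a false positive, because carried-over prions can react again even in fresh homogenate. I'll require two new blades per block, the first for defacing and the second for sampling.

Accepting any reactive dilution must go too. With dewaxed brain, the main danger at 10⁻² and 10⁻³ is stray signal in negatives, rather than inhibition. Laboratories differ in this, and nobody knows whether cutting explains it.

Before opening the panel, each site should therefore titrate separate known positives, some weak, and dozens of matched negatives from 10⁻² to 10⁻⁸. Reactive negatives get cleanly recut and retested. Only then does each site lock its best-separating dilution, with 10⁻⁴ tissue (10% homogenate diluted 1:1,000) as the first candidate.

A positive will need at least two of four wells rising and an average maximum above the local negative mean plus five standard deviations. Lone wells prompt four more, judged as eight, and suspect blocks go back for recutting.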